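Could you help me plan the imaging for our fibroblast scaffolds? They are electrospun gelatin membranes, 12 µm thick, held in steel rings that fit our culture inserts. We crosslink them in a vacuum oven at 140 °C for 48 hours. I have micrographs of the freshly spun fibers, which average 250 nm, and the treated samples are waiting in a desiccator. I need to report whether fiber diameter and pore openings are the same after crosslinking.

Micrographs of crosslinked gelatin show the spun structure plus whatever the treatment did to it. Over aqueous glutaraldehyde, humid vapor can swell and fuse the fibers, which is when a thick, sacrificial polyvinylpyrrolidone backing is worth adding. Your mats are crosslinked in a vacuum oven, so they meet no humid vapor and need no backing. Keep your preparation as it is. Image the treated samples with the same coating and magnification as before, measure about 100 fibers per condition across several membranes, and report the changes in diameter and pore size.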